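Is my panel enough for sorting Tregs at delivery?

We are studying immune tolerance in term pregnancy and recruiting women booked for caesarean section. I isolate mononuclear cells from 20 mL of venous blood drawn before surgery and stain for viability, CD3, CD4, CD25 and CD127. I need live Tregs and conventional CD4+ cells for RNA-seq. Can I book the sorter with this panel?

The standard Treg gate is CD25-high CD127-low, and its weakness is that it misses any Tregs expressing CD127. That matters in decidua, where CD25-high CD26-low Tregs and a broad CD25-low/intermediate comparator may serve better, although labs' results are mixed and need checking locally.

Your cells come from venous blood, where CD127 discriminates well, so go ahead. Within live CD3+ CD4+ cells, sort CD25-high CD127-low Tregs and CD25-low CD127-positive conventional cells. Confirm the gates as usual by staining a fixed spare aliquot for FOXP3 and Helios.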